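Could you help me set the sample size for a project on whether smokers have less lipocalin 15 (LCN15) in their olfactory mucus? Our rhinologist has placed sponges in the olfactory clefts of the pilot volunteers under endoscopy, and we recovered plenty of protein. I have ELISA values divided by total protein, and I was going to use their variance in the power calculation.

A nasal sample's LCN15-to-protein ratio depends on how much of its protein came from olfactory mucosa. That tissue is patchy and deep, so even a well-placed sponge probably absorbs mostly respiratory mucus. Your variance could largely reflect sampling.

Repeat the pilot with a small head-down lavage, which should give roughly ten times more LCN15 per unit protein despite being dilute. Have each volunteer kneel with their forehead on the floor, instill 1 mL of 37°C saline into one nostril, and wait one minute. Catch the drainage as they stand, freeze it immediately in liquid nitrogen, and store it at −80°C.

Also collect respiratory mucus with a ten-minute nostril sponge. Divide the lavage's LCN15-to-protein ratio by the respiratory ratio, and review posture if this enrichment is low. Evidence for the advantage is limited, so compare your cleft sponges on the same scale.

Then calculate sample size from the between-person variance of the lavage ratios. Match smokers and nonsmokers for age, because normalized LCN15 tends to be lower in older people.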